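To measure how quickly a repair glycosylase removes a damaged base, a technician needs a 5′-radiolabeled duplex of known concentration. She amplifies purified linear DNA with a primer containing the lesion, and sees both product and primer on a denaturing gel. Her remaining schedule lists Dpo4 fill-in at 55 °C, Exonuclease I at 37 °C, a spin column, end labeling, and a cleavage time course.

**1. How could this schedule distort the rate she measures?**

Dpo4 stays active during the cooler digestion and can turn transiently paired primers into dimers. Exonuclease I spares these duplexes, and the column may retain them. They would add to the measured DNA concentration, take up label, and give short bands that could be confused with cleavage products.

**2. Which change matters most?**

She should insert a column purification directly after fill-in, so that surviving primers meet neither polymerase nor dNTPs. She can then add ThermoPol buffer to 1X and Thermolabile Exonuclease I at 0.5 µl per 100 µl. Digestion takes 4 minutes at 37 °C, followed by ice, 1 minute at 80 °C, and her scheduled column. Only undetectable primers would justify omitting the added purification.

**3. Could she just correct the kinetics for dimers?**

No established correction exists. The evidence is qualitative, and the amount probably varies with primer concentration and complementarity. Before labeling, she should check on native and denaturing gels that digestion introduced no short species, and gel-purify if it did.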